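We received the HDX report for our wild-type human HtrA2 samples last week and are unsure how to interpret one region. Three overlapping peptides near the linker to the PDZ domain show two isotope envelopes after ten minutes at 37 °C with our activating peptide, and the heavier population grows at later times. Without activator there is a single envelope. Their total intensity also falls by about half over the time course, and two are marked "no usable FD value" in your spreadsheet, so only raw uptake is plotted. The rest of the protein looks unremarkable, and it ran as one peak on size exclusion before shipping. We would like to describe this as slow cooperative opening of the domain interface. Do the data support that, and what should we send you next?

Not yet. Slow cooperative opening could produce two envelopes, but the signal loss makes self-cleavage our first suspect. Activated HtrA2 can digest itself, and cuts near the linker could both deplete these peptides and leave a faster-exchanging population. Opening alone should preserve their summed intensity, and size exclusion before activation cannot settle this.

The missing fully deuterated (FD) values mean we cannot tell whether the heavier population is fully exchanged. They might also reflect cleavage during control preparation, since some proteases cut themselves even in strong denaturant. To check, we would remake the control with and without an active-site inhibitor, confirming inhibition before adding denaturant. Recovery of the two peptides only with inhibitor would indicate self-cleavage. The uninhibited control can also supply the catalytic peptide, which a covalent inhibitor may hide.

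The quickest check on the two envelopes is to incubate HtrA2 with and without activator at the HDX concentration and 37 °C, sampling at zero, ten minutes and the longest labeling time. Stop with acid, run SDS-PAGE, and send us frozen portions for intact mass. Fragments accumulating alongside the heavier population would point to cleavage. If the protein stays intact, we would check for aggregation, then carryover.

Please also send the inactive S306A mutant (full-length numbering) and fresh wild type, roughly 200 µg each at 20 µM or more in matching buffer, plus activator. If the mutant binds activator and shows the same interconversion at constant total intensity, your interpretation is well supported. It should also make a better FD control, with no inhibitor needed. Until then, we suggest "activator-dependent bimodal exchange near the PDZ linker."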